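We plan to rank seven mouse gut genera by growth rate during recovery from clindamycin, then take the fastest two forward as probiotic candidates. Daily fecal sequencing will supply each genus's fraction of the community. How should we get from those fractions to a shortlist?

Abundance equals total load N times fraction p. Subtracting reference genus r's Lotka-Volterra equation from genus i's gives, after dosing,

d ln(pᵢ/pᵣ)/dt = (gᵢ − gᵣ) + N Σⱼ(Aᵢⱼ − Aᵣⱼ)pⱼ.

Fitting fractions alone fixes N. Although N multiplies interactions A, it is growth rates g that can lose all agreement with an absolute fit when N swings, on the slim mouse evidence available.

Therefore measure N. If Var(N/mean N) approaches or exceeds 1, an informal boundary, do not rank. Otherwise shortlist only genera whose ranks survive omitting mice, varying penalties and fitting absolute abundances.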